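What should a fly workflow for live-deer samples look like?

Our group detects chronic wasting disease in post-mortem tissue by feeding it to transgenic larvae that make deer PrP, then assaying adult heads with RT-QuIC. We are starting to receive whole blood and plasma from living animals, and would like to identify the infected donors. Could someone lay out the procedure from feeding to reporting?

Blood from infected animals makes PrP flies lose climbing ability sooner and die earlier without producing detectable RT-QuIC seeding. Brain produces both illness and seeding, so a readout that works for brain will give you false negatives here. Base your reports on the flies' decline.

Start with two lines, your PrP flies and non-PrP flies sharing their driver. Give both the unknowns, buffer, uninfected blood and blood from a confirmed infected deer, keeping fraction, anticoagulant and storage alike. Do not substitute blood spiked with brain.

For each exposure, put 250 microlitres of a 1:100 dilution in buffered saline on food holding third-instar larvae. As adults emerge, house them on clean food at 25 °C.

Follow three groups of 15 mated females of equal age per condition. At each session, tap them down and, after a set interval, count those in marked top and bottom zones. With N flies altogether, the score is (N + top − bottom)/(2N). Regress scores on age to get one slope per vial. Also count deaths three times a week for a log-rank comparison with uninfected blood.

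**A presumptive positive means significantly faster decline than with uninfected blood in the PrP line, with no such difference in the other line.** Reduced survival backs it up, and negative heads cannot cancel it. If neither line is affected, write "not detected". Rerun when both are harmed, controls fail, or survival contradicts climbing.

For corroboration, feed new PrP larvae homogenized heads from exposed flies aged 40 days. Heads from the PrP line should pass on the defect, while non-PrP heads, your carryover control, should not.

This approach comes from one collaboration and few donors, and the toxic agent has not been formally proved to be prions. Use several known positive and negative deer to fix your slope threshold and follow-up time, test that rule blind on different animals, and verify positives independently in donor material.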